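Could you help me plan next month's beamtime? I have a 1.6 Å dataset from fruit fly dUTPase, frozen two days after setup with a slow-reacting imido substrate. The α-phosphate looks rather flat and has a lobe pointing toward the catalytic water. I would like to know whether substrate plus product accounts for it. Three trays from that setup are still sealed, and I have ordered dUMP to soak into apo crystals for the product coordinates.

A phosphate inverted by in-line attack can keep its new oxygen on the attack axis, even after magnesium and the leaving group vanish from the map. Soaked dUMP may relax instead, leaving your lobe unexplained and mimicking evidence for an intermediate.

Your sealed trays should therefore provide the reference. Add nothing, and freeze crystals at increasing ages. Choose those whose omit maps show only a well-defined monophosphate, build it afresh, and refine it at 1 − q against substrate at q. Support comes from just one enzyme, so run your soak too and compare the poses.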